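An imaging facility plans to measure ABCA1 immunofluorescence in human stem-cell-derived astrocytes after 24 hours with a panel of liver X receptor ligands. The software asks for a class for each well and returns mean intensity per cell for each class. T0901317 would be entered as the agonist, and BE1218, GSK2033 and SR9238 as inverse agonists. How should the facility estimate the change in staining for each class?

A well's intensity consists of background, basal ABCA1 staining and a change caused by the ligand. Vehicle wells contain the first two, so subtracting them leaves the change with its sign. Dividing by the reference response removes the microscope's arbitrary units:

Scaled response = 100 × (ligand − vehicle)/(T0901317 maximum − vehicle).

A class mean adds these signed values, so rises cancel falls. A common name does not prevent this. With an ABCA1 luciferase reporter in CCF-STTG1 cells in stripped serum, BE1218 is a partial activator, while its close analogues GSK2033 and SR9238 are suppressors. That split is unproven for endogenous protein in stem-cell-derived astrocytes, so the place to start is to measure each sign there.

Enter every ligand as its own class and image a concentration series in the facility's medium. Check working doses in triplicate at 24 hours by ABCA1 mRNA and viability, including vehicle and T0901317. SRC1 recruitment to LXRβ can serve as corroboration. Once T0901317 induces ABCA1 and the cells prove viable, merge only ligands that move ABCA1 the same way.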